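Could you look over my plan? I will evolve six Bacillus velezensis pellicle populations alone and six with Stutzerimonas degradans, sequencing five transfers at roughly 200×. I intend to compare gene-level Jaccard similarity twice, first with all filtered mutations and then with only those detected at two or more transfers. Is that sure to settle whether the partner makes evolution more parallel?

It will show how much your gap depends on single-transfer mutations, but it may not settle the biology. Those mutations lower J when they hit unshared genes, adding to the union alone. With seven time points at 300×, removing them from these pellicles raises J in both treatments and leaves the difference nonsignificant. Your schedule may behave differently, and smaller gene sets can make a real difference harder to detect.

Keep the plan, retaining fluctuating mutations as well as fixed ones. For each version, calculate coculture mean J minus monoculture mean J. Test it across the 924 ways of assigning twelve populations to two labelled groups of six, since pairs sharing a population are not independent. Then restore high-frequency mutations first seen at the last transfer, which had no chance to appear twice.

If the gap falls towards zero, it depended on transients. If it stays similar but loses significance, suspect imprecision. If it holds, transients are not the sole cause.

Publish both versions, and claim lasting differences only with support from the persistent sets. Attribute any such difference to the whole coculture setup, including mixed DNA and mapping to two genomes.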